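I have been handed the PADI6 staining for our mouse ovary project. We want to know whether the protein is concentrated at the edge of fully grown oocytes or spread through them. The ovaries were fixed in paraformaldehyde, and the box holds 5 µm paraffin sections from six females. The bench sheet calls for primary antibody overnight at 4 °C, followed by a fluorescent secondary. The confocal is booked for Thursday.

I should keep the overnight incubation and follow the bench sheet. The combination of PADI6, paraformaldehyde, and a long stain made me pause, because in whole-mount oocytes it can produce a false cortical ring around a dark center. Even leaving those intact cells in buffer until morning can do it, possibly because incompletely fixed protein moves. With whole mounts, I would stain straight away for an hour at room temperature. Labs report mixed experience with that effect, so I would test it against cells held overnight.

My samples, however, are paraffin sections. The blade has opened the oocytes, and antibody meets the center as directly as the edge. Sections are the very preparation I would use to verify a suspicious whole-mount pattern.

On Wednesday I will dewax, rehydrate, do our usual retrieval and blocking, and leave the primary on overnight, including a slide without primary. On Thursday I will add secondary and take unsaturated images of oocytes cut near their middles. Then I can compare cortical and interior brightness, leaving out the nucleus, and report what I see.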